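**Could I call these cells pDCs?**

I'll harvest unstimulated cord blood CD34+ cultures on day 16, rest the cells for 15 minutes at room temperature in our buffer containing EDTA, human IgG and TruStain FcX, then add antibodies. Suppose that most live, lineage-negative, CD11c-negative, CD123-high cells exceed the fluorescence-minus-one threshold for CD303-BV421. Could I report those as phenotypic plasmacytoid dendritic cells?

**Best answer**

People often worry that activation lowers CD123, but your cultures are unstimulated.

A subtler question is whether a control that leaves out the detector can vouch for what it detects. If cells have some other way of retaining it, that signal gets counted too. In these cultures, CD123-intermediate cells can look CD303-positive for this reason, probably through the Fc receptor CD64, even after a conventional block.

That requires nonspecific binding sites to remain available. Your buffer already combines human IgG with a commercial Fc blocker, which nearly eliminates the false signal while preserving real CD303 on CD123-high cells, the very population you're reading.

So yes, the ordinary interpretation holds. Set the threshold with your minus-one tube and report the CD123-high, CD303-positive cells as phenotypic pDCs.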